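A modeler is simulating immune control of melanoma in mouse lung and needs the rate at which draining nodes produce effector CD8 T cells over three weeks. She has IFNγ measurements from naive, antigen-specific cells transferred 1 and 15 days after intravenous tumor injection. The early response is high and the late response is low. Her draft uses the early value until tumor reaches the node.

An effector must recognize antigen, divide and differentiate. Write output as roughly E = N × r × b × d, where N counts naive cells, r is the fraction activated, b is their net expansion, and d is the fraction of progeny able to make IFNγ. Cytokine output alone cannot separate these terms.

Next, let d take three values: d(fresh), d(established) and d(invaded). Her comparison gives, at best, this product:

d(invaded)/d(fresh) = [d(established)/d(fresh)] × [d(invaded)/d(established)].

Her draft sets the first bracket to one. Yet that bracket can hold most of the decline, probably because dying injected cells briefly activate antigen-presenting cells. Small established nodules keep r high while d is already low, so she would overpredict effectors.

She must therefore measure d(established) with a transfer about a week after seeding, in nodes shown by PCR to stay tumor-free. A stable, noninvasive line tests whether growth matters. CD69 at 24 hours estimates r, while donor counts and restimulated IFNγ at five days estimate b and d. These values belong in the preinvasion period. Since laboratories report differing outcomes, she should measure both brackets for her own antigen.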